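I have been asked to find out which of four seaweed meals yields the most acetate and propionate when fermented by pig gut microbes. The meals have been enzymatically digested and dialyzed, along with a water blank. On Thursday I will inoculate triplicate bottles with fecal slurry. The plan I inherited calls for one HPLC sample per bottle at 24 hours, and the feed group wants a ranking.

Each final reading will arise from three things: the acid present at the start, plus what the microbes make, minus what they consume. Acids from the seaweed or its digestion may survive dialysis, and my blank contains no seaweed to account for them. A meal could finish above the blank while losing acid all day.

So I need a time-zero sample from every bottle. I will draw it immediately after inoculation, centrifuge it promptly and freeze the supernatant. One seaweed cannot stand in for another.

For each bottle and acid, I will calculate ΔC = C(t) − C(0), then rank the meals by ΔC(meal) − ΔC(blank). I will report starting concentrations and replicate uncertainty, and call the result net production. Agreement among triplicates will not rule out carryover, since all three receive the same digest.

Extra samples at 5, 10 and 16 hours should help catch acids that peak and fall. Evidence on how much acid survives dialysis is thin, so I will also assay the uninoculated digests to see what mine contain.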